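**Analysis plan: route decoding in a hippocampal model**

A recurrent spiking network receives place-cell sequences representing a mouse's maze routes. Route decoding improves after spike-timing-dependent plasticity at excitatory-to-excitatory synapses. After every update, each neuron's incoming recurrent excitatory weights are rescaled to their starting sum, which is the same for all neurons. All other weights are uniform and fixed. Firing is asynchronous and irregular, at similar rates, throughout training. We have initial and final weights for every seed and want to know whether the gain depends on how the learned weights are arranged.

Shuffle the learned weights, retrain the readout, and take the loss in accuracy as the contribution of their arrangement.

That reading becomes unsafe when plasticity shifts the excitation/inhibition balance and fits inhibition to each neuron's drive. The gain may then come from a better firing regime, which shuffling disrupts, and an untrained random network set to the final balance is needed. Here, inhibition never learns and each neuron's excitatory total is conserved. A random network at the final balance would simply be the initial network again, so we will not add one.

The analysis will proceed as follows.

1. For each seed, we will freeze the initial and trained networks and set aside test trials that play no part in plasticity or readout fitting.

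2. We will permute the trained excitatory-to-excitatory weights among each neuron's existing incoming connections. This removes the learned pairing of cells while retaining the weight values and their sum. We will make several permutations per seed.

3. We will present identical route inputs to the initial, trained, and shuffled networks. As routine quality control, we will record firing rates, interspike interval variability, pairwise correlations, and variance explained by the leading principal components.

4. We will fit a separate readout to every network, using the same procedure and trial split. Reusing the trained readout would confuse a changed code with lost information.

5. From held-out accuracies, we will calculate (trained − shuffled) / (trained − initial), average it over permutations, and give an interval across seeds.

A value near one will mean that the gain depends on the learned arrangement. A value near zero will mean that the new distribution of weights is enough wherever they are placed. The conclusion will apply to these routes and inputs, and we will add more strongly overlapping routes if accuracy is close to ceiling.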